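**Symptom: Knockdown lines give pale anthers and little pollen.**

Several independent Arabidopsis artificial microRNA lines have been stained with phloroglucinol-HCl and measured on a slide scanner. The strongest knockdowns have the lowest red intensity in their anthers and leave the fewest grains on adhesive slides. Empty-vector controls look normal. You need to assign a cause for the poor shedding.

**Interpretation:** Do not enter "probable dehiscence defect" yet. The scanner mainly quantifies a reaction with coniferaldehyde residues, which can nearly vanish from anthers that still contain lignin and split normally. Adhesive slides cannot distinguish trapped pollen from aborted pollen. Neither the trend across lines nor a rescue connects the traits causally, because each could depend separately on the gene.

**Action:** Use at least three plants per line and control.

1. Score opening in toluidine blue sections spanning stages 11 to 13. The stomium should be open at 13.
2. Inspect the contents of whole anthers with Alexander stain. Purple grains have cytoplasm, while flattened green ones have aborted. Include late stages, since losses can follow a normal stage 11.
3. Examine cleared anthers by confocal microscopy, with 405 nm excitation, 420–530 nm collection and fixed settings.

**Decision:** Record failed dehiscence only for anthers that stay closed or open late with pollen inside. For normal opening with collapsed grains, record pollen abortion and list staining separately. Preserved fluorescence suggests altered lignin composition, which needs chemical confirmation. Evidence on how often the stain misleads is thin, so check each line.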